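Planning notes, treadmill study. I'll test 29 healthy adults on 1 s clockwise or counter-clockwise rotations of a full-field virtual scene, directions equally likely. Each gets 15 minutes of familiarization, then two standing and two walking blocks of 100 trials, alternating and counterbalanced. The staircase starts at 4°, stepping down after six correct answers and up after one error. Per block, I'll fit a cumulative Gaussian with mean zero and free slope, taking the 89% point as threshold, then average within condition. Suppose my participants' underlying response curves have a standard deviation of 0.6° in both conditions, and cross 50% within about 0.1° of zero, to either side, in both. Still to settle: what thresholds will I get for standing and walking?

For a zero-mean cumulative Gaussian, the 89% point lies 1.23 standard deviations from zero, so a standard deviation of 0.6° gives about 0.74°. The six-down, one-up rule converges where the probability of six successive correct answers is one half, which is 89.1% correct, so it samples the right region.

Fixing the mean at zero does force any directional preference into the fitted slope. With directions equally likely, however, a bias helps on one side and hurts on the other, leaving only a second-order effect. A 0.1° bias broadens the effective standard deviation to roughly the square root of 0.6² + 0.1², or 0.61°. That adds about 0.01° to the threshold in both conditions. The bias would need to reach roughly 0.3° to inflate it by even 10%.

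The 4° start spends some trials on easy rotations, since each downward step takes six answers. With ordinary proportional steps, the descent takes roughly 20 to 45 trials, leaving enough near threshold. The fit also uses the responses rather than averaging stimulus levels, so the start mainly costs precision.

The treadmill adds head movement and retinal slip as well as walking, but any perceptual effect of those is already included in the stipulated response curves.

The thresholds should therefore average about 0.74–0.75° for both standing and walking. Individual blocks will scatter noticeably, but the group means should lie within several hundredths of a degree of that value, with no systematic difference between conditions.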